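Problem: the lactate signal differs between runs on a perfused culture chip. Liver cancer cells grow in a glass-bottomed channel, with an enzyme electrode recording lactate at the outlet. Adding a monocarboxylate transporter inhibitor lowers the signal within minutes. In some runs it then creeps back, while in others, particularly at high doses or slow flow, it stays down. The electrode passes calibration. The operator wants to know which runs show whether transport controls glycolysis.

Measure membrane permeability and intracellular pH (pHi) under each running condition, and compare them with the settled output. The electrode alone cannot decide this. A rebound can occur with the drug still working, because retained lactate pushes more through the remaining transporters. A lasting drop can occur because the drug or acidic medium has lowered pHi, where 0.1 unit may cost about a fifth of flux.

1. Image a calibrated ratiometric pH dye through the glass. Favour doses that leave pHi undisturbed.

2. Perfuse 30 mM lactate for about five minutes, then change to lactate-free solution, with inhibitor in both. Switch close to the channel, since sluggish exchange makes permeability look too low.

3. Obtain efflux by multiplying the initial rate of alkalinisation by intrinsic buffering capacity, determined separately by stepwise ammonium removal. Permeability equals efflux/([H⁺]in[lactate]in), where [lactate]in = 30 mM × 10^(pHi − loading perfusate pH). Measure it again after long runs, in case another isoform has appeared.

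4. Record for about 16 hours with matched flow, cell density, inlet pH and strong buffering. Calculate output as flow multiplied by the outlet-minus-inlet lactate concentration, using the period after the transient. Monitor outlet pH, since slow flow lets acid collect.

5. Confirm lactate retention by protein lactylation, an indirect marker that needs lactate-supplemented and galactose-fed controls.

6. Plot output against permeability, both relative to vehicle. Maintained output shows compensation. If both fall in proportion while pHi holds, export limitation is supported.

7. Where pHi falls, vary perfusate pH without drug to see whether the same pHi produces the same loss. Low-chloride medium can help by raising pHi at fixed external pH.

Experience differs among laboratories. Compensation is strong in pancreatic cancer lines but may be incomplete in breast cancer and osteosarcoma lines, and lactate directly restrains mouse T-cell glycolysis. Check your own line, including its tolerance of added L-lactate.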